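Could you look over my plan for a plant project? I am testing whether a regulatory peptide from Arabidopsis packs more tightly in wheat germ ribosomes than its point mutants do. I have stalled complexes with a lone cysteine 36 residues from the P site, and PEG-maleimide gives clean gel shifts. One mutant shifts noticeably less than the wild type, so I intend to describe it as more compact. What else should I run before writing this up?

Hold that conclusion until you have moved the cysteine. Exposed sites plateau at construct-specific levels, so your mutant could be extended and simply label poorly everywhere.

For every construct, test distances of about 20, 25, 30, 35, 40 and 45 residues, widening the range until both ends flatten. Divide each background-corrected shifted fraction by that construct's outer plateau, then locate the crossing at one half. Your mutant is demonstrably more compact only if its crossing lies farther from the P site. Include compact and extended references, because bacterial boundaries may not transfer to wheat.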